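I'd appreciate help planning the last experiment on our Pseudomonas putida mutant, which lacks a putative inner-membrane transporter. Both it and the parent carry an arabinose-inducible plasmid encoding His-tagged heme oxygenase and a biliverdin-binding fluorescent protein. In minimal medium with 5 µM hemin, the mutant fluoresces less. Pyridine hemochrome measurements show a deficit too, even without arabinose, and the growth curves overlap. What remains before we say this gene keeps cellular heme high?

That conclusion could have the gene's effect backwards. All your cultures carry a sensor that degrades heme, including those without arabinose. Inducible promoters leak, and a small amount of oxygenase may shift heme balance differently in mutant and parent without slowing growth. The hemochrome result shows that the sensor reads its hosts correctly, but it cannot show that it left them unchanged.

The essential addition is a pair of strains with no sensor genes.

1. Grow both genotypes with induced sensor, uninduced sensor, and empty vector. Run all six groups together from several independent colonies each, matching medium, the 5 µM hemin supply, and harvest time.
2. Wash the cells, measure heme chemically in every group, and normalize to biomass.
3. Calculate R = mutant heme / parent heme for each condition. Only the empty-vector R estimates the effect of the deletion alone.
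4. For each sensor condition, calculate log(R with sensor) − log(R with empty vector), with a confidence interval from the biological replicates. An interval clearly away from zero means the construct changes the effect. Matching induced and uninduced ratios do not rule that out.
5. Probe uninduced lysates for the His-tagged oxygenase. A band demonstrates leakage, although it does not prove that leakage caused any discrepancy.
6. Test the empty-vector pair by both pyridine hemochrome and porphyrin fluorescence. The latter strips iron from heme, so subtract an unheated blank to account for protoporphyrin already present. These assays can disagree even on direction. If they still do, call the result unresolved.

Your deficit may well survive, and the sensor remains useful for screening. Evidence for reversal is too thin to supply a frequency or a correction factor, and your species needs its own check. For now, describe the finding as lower heme in the mutant when both strains carry the sensor.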